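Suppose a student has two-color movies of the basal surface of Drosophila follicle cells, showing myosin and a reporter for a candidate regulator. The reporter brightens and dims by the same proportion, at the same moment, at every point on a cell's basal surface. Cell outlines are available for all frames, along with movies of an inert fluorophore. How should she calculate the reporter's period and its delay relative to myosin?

Write the background-subtracted intensity at position x as I(x, t). The cell mean M(t) is its average over the basal outline. Such an average can conceal an oscillation concentrated in one spot, as happens with myosin phosphatase, which cycles at the myosin patch while M(t) hardly moves.

Here every position shares one time course, so I(x, t) = a(x)f(t), where a(x) is the fixed brightness pattern. Averaging over any region R gives

M_R(t) = a_R × f(t),

where a_R is the average of a(x) in that region. Dividing by the trace's time average removes a_R:

M_R(t) / mean(M_R) = f(t) / mean(f).

Every region therefore yields the same normalized curve, and a small one merely collects fewer photons.

After bleach correction and normalization, the period is the position of the first autocorrelation peak beyond zero. The delay is the τ maximizing corr[myosin(t), reporter(t + τ)], positive when the reporter follows. The student should check the inert movies for contraction and focus artifacts, then calculate both quantities from the ordinary whole-outline means.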